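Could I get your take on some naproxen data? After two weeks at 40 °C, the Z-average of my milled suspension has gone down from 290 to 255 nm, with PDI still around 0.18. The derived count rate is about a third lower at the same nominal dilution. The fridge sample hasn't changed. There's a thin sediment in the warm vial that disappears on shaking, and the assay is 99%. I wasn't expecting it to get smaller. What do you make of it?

My best bet is that the warm sample is coarsening despite the smaller number. If some drug has grown into crystals or aggregates that settle out, DLS sees only the finer material left behind. That fits the lower count rate and the sediment, and the assay stays at 99% because it includes everything you shook up.

The quickest check is polarised microscopy on undiluted sediment, with the fridge sample alongside. Distinct micron-sized crystals mean ripening, while clusters that break up on brief sonication mean aggregation. Laser diffraction on the shaken samples, or assaying their upper layers after equal settling times, will show how much drug is involved.

The next possibility is dissolution, since naproxen's solubility rises with temperature and steeply with pH. Check both vials' pH, let them reach room temperature, and remeasure in the same filtered, naproxen-saturated diluent. If the difference vanishes, it came from sample preparation. Loose clusters separating in the warmth could also lower both readings, in which case sonicating the fridge sample should bring it towards 255 nm.

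For ripening, reduce any excess surfactant, keep the pH around 4 and try adding HPMC or PVP. For aggregation, increase the polymer or add a little docusate. Keep the stock refrigerated meanwhile, and check a 25 °C sample before reformulating, because 40 °C may overstate the problem.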